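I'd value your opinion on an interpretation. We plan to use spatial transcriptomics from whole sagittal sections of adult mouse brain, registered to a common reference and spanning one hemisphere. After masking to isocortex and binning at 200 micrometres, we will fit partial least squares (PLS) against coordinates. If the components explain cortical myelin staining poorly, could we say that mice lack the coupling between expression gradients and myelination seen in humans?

Your mask comes before the estimation of the axes, so they will be defined by a small part of the anatomical range. Where a pattern spans a whole organ, the big differences between its compartments probably help to show which way the pattern runs. One compartment alone may give a different and less useful direction.

In adult humans, fitting across the brain can improve the explanation of cortical myelination, although the evidence is limited to one atlas. Your mask would remove the corresponding contrasts with thalamus, brainstem and cerebellum. I can only suspect the same penalty in mice, but it means that you could mistake a consequence of masking for a species difference.

Before making that claim, run the PLS on bins from the entire brain, and apply the isocortex mask only to the resulting scores. Correct animal effects across all structures together. Let cross-validated coordinate prediction decide the number of components, because the third human gradient isn't evident in mice. Regress staining on each version's scores in the same cortical parcels, include a coordinates-only baseline, and bootstrap the R² difference between versions. If early masking is responsible, the whole-brain version should explain appreciably more.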